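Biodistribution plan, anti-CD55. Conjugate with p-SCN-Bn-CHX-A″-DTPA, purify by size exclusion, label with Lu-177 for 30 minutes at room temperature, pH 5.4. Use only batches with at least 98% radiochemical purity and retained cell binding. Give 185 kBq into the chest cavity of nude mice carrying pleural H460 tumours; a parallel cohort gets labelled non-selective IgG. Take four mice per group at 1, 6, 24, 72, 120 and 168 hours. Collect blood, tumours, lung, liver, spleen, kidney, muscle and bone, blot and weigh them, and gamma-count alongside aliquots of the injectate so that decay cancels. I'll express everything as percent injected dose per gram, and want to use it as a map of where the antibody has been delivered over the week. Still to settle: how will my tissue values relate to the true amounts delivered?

Counting tissues against injectate standards is well established for radiometal-labelled IgG. It assumes that the label travels with the protein, stays where the protein is taken up, and can be counted equally well in samples and standards. Mild labelling, high purity and retained binding provide the right starting material here.

The first concern is that lutetium could leave the chelator and deposit in bone. To distort the overall map, a substantial share would have to escape during the week. CHX-A″-DTPA is somewhat less inert than DOTA, but holds lutetium well on this timescale, with losses likely to be roughly a few percent. That could modestly raise late bone values without materially changing tumour or major-organ results. Bone activity climbing in both cohorts as blood activity falls would reveal it.

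The second concern is that internalised antibody is degraded, while its charged lutetium-chelate fragments remain in cells. Late tumour, liver and spleen counts will therefore exceed the intact antibody still present. That would matter for measuring functional antibody concentration, but the aim is to map delivery, for which a retained label is an advantage. Slow export of fragments causes some late underestimation and can contribute to kidney counts.

Finally, blotting does not remove blood within tissues or all surface-associated pleural activity. This matters most early, and the blood samples and non-selective IgG cohort allow it to be distinguished from CD55-dependent accumulation.

The tissue values should therefore be a good approximation to the amounts delivered and retained at each time, with decay cancelled by the standards and no large systematic error expected. The plan can proceed as written. The values should be described as antibody-derived activity per gram, including both intact and catabolised antibody, with small late bone signals interpreted cautiously.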